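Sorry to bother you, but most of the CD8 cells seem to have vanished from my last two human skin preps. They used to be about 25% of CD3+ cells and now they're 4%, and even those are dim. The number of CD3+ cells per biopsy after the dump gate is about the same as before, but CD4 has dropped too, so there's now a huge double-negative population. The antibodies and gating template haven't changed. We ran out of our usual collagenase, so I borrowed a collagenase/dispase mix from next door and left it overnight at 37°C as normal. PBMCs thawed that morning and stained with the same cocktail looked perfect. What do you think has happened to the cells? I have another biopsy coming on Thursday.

Your cells are almost certainly still there. Dispase cleaves CD4 and CD8, which explains the steady CD3 count, the new double negatives and the perfect undigested PBMCs.

1. Before Thursday, incubate PBMCs overnight at 37°C with and without the borrowed mix, then stain. Losing CD4 and CD8 only with enzyme confirms it, and you can check your other markers too.
2. Get your usual collagenase, or test a dispase-free one alongside, such as collagenase D at 1 mg/ml with DNase.
3. If you're stuck with the mix, shorten the digest, wash well and rest the cells overnight in complete medium. Yield may fall and re-expression may be partial.

Exclude the last two preps from subset analysis, as moving gates won't rescue them, and PBMC-test any new enzyme lot in future.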